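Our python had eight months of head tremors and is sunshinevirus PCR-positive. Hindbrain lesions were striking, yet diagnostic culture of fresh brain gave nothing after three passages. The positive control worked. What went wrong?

Probably nothing went wrong. After eight months, even badly damaged brain often yields no virus, for uncertain reasons. Your control shows that the cells support a laboratory stock, which is usually easier to grow.

Shedding persists for months, so culture any archived oral-cloacal swab fluid, choosing the highest qPCR load and filtering at 0.45 µm. Also culture pooled liver and kidney if you froze any, though negatives won't exclude infection.

Sampling may contribute if the affected hindbrain all went into formalin. Run RT-PCR on leftover inoculum and each passage. A weak or negative inoculum points to the sample, while a steady or strengthening signal across passages suggests growth without obvious cytopathic effect.

Next time, freeze weekly swabs during life, since loads fluctuate, and take fresh liver and kidney. Halve the brain lengthwise so histology and PCR both get hindbrain, and use lung for histology. I'd report this case as consistent with sunshinevirus disease on PCR and histology, exclude reptarenavirus and bornavirus, and quarantine and test contact snakes.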